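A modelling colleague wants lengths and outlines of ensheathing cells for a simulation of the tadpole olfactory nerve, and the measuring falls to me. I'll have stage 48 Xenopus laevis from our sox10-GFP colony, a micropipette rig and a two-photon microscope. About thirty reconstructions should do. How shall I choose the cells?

Whatever I use to find cells will also decide which shapes I see. A convenient label that hasn't been matched to the population can select an odd minority, and accurate tracing won't repair that choice.

If I aim at green cells, I may hand over a model built from spheres on a cable. For reasons still unknown, sox10-GFP can label only a few round, mostly superficial cells here, even with anti-GFP, and their identity is open. It is vimentin that shows the roughly 300 fusiform cells wrapping bundles throughout the nerve.

Since labs report differing results, I'll first compare GFP with vimentin in our stock, staining 300 µm slices at 1:250 for two nights at 4°C. That map will guide my sampling. Vimentin shows only the cytoskeleton, so for outlines I'll electroporate single cells with dextran at all depths, green or not, and keep the unidentified superficial sheet-like cells apart from the deeper bipolar ones.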